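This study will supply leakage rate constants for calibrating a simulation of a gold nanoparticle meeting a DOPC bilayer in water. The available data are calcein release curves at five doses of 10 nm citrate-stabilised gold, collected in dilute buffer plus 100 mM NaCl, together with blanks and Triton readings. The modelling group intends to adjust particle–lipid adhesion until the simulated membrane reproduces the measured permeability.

Calibration will wait for matching curves in a non-ionic medium. In low salt, this gold can adhere to and bend DOPC while releasing almost nothing, whereas adding NaCl can produce fast leakage. Blank subtraction cannot remove an effect that needs both ingredients. Fitting the present curves could therefore build a salt effect into the adhesion parameter.

1. Split a single vesicle preparation between sucrose and NaCl media of equal buffer content and pH, both matched to the measured internal osmolarity.
2. Run the same particle-to-lipid ratios, including zero, in each.
3. Check for sugar protection by omitting both osmolytes, with a separate osmotic blank.
4. Compute 100 × (F − Fblank)/(FTriton − Fblank) within each medium, and fit rates separately.
5. Assess binding by electron microscopy and aggregation by light scattering and absorption spectra.

The simulation in water will be calibrated against the low-salt data, with negligible release treated as an upper bound. Saline rates will be reserved for a model containing salt. How salt acts is unproven, so reproducing those rates will not establish a mechanism.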